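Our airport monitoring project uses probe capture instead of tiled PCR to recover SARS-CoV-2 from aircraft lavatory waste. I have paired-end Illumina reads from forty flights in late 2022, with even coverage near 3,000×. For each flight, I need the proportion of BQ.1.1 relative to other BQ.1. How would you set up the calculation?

Estimate genomes first and lineages second. Passengers shed viruses that have diverged from their lineage roots, sometimes gaining a relative's mutations, so single barcodes can misassign the shares. Even coverage leaves that bias intact, and resampling cannot detect it.

Follow WEPP's approach: place reads on a complete global mutation-annotated tree covering those dates, select supported haplotypes and their neighbors, and fit proportions to the depth-weighted allele frequencies. Afterward, total BQ.1.1 with its aliased descendants against the remaining BQ.1. Confirm that this works for capture libraries by simulating known blends of real genomes.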